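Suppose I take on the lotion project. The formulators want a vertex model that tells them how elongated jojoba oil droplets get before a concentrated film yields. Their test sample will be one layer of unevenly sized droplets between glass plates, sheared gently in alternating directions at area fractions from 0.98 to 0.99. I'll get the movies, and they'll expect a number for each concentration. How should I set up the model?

Normally I'd let droplets change neighbors when the water pockets at the ends of a contact touch, but that rule misses yield values even while capturing their trend. Real contacts may give way sooner, although the case for that is just still images and an indirect fit.

I'll keep the cutoff's form, ℓ = α√((1−φ)/ρ), and free its prefactor. Each movie gives me the area fraction φ and the droplet count per area ρ. From the tracks I'll calculate how much of the shear goes into changing droplet shape, and take the elongation along the shear at which that portion is one half. Those elongations are my fitting targets. I anticipate α near 4 instead of the usual 2.

I must also check ℓ√ρ, since simulations begin to fail at 0.3. An α of 4 would need φ of about 0.995, denser than any of these samples.

Without faster movies, α is only a tuning parameter. I'll fit it as far as stability allows, and give the formulators the measured elongations wherever the model can't reach them.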